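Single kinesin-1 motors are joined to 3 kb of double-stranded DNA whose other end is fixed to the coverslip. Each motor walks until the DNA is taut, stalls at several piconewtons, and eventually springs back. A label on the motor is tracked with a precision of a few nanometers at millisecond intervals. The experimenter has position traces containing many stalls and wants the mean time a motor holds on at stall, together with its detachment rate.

A recorded attachment ends only when the motor's departure becomes visible. The relation between recorded and true durations follows from this fact.

First, let the motor detach at a constant rate k, so that individual attachments last 1/k on average.

Second, let p be the probability that a detachment is followed by a brief, unseen rebinding. A recorded event then contains exactly n attachments with probability (1 − p)p^(n − 1), and the mean number of attachments is 1/(1 − p).

Third, neglect the gaps and multiply the two means to obtain τ = 1/[k(1 − p)]. Visible endings still occur at a constant rate, so the distribution stays exponential and its shape cannot reveal merging.

Fourth, ask what sets p. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. Kilobases of freely trailing DNA lower D roughly tenfold, giving a detached motor longer to rebind near where it let go. If one third of escapes are lost in this way, runs appear half again as long, even with negligible drag. This is the likely explanation for longer runs with free DNA, although the rebinding is inferred.

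In the present experiment, the DNA is anchored and under tension. Recoil pulls a detached motor backward, so even a prompt rebinding leaves a slip in the trace. With tracking this precise, set p to approximately zero, which gives the usual τ = 1/k.

Proceed with ordinary dwell-time analysis. Time each stall from its onset to the first backward slip or full return. Choose a minimum duration t_min that is reliably detected, and average t − t_min over the stalls exceeding it to obtain τ. Take k = 1/τ and bootstrap the events for a confidence interval. State the smallest detectable slip, since anything smaller would go uncounted, and apply no free-cargo factor.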